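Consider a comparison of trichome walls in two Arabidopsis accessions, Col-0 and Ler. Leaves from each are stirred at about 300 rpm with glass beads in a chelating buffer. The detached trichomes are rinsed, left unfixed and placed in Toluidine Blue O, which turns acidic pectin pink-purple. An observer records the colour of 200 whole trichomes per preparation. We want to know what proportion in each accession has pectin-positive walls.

A trichome looks pink-purple only if it contains acidic pectin and enough dye has reached that pectin. Let p be the pectin-positive proportion, and let a(t) be the share of those cells visibly dyed by time t. The observed fraction is then

f(t) = p × a(t).

Thus f estimates p only when a(t) approaches 1. After vortexing, this takes roughly 5 minutes. After gentle stirring, a(t) is still small at that point, and colouring takes about an hour. Injury probably speeds entry, though that explanation is unproven. With a brief stain, two accessions with equal p could therefore differ in f merely because one breaks more easily. Discarding pale cells cannot help, since it selects the most accessible ones.

The procedure follows directly. Agitate both accessions identically, mix 20 µL each of suspension and 0.02% dye, and incubate in a closed tube for 60 minutes in darkness at room temperature. Because p is constant, a plateau in f shows that uptake has levelled off. Verify this at 5, 30, 60 and 120 minutes, choose one time on both plateaus, and divide pink-purple counts by all 200 trichomes.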